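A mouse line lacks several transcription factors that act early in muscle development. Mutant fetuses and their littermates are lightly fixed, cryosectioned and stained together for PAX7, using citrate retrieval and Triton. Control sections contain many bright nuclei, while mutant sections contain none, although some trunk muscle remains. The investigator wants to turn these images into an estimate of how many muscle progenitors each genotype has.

Start with how a cell becomes a count. Its signal is roughly the protein it contains, p, multiplied by the staining efficiency, e. It is scored when that signal exceeds a threshold, T:

Counted cells = cells present × fraction with e × p > T.

Processing slides together aims to equalize e and T, but deleting upstream regulators can lower p. Nearly every control cell may then clear the threshold while every mutant cell misses it. Bright littermates therefore cannot validate a mutant zero. You need to raise e and judge the improvement in mutant tissue.

For weak PAX7, cold acetone can reveal nuclei that citrate and Triton miss.

1. Rehydrate adjacent 10–12 µm sections containing mutant muscle in PBS. Assign them to citrate alone, acetone alone or both, each with a no-primary control.
2. For citrate, heat at pH 6 and 95°C for 15 minutes, then cool for 20 minutes.
3. For acetone, immerse at −20°C for 10 minutes, then air-dry for 10 minutes.
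4. Block in 5% horse serum with 0.5% Triton for 1–3 hours at room temperature.
5. Apply primary overnight at 4°C and secondary for 45–60 minutes at room temperature.
6. Select the treatment giving the clearest specific nuclear signal in the mutant, and use it on both genotypes.

This comparison matters because evidence for acetone is limited, and whether it should replace citrate is unsettled.

Next, stain myosin and divide counts by muscle area, since less muscle also means fewer cells. Check MYOD, myogenin or a lineage reporter for cells that differentiated or lost PAX7, remembering that acetone can damage reporters. Report number and intensity separately, comparing intensity only under identical processing.

A zero becomes informative once the protocol finds mutant progenitors at another site or stage and these checks agree. Until then, report that no PAX7-positive cells were detected under these conditions.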